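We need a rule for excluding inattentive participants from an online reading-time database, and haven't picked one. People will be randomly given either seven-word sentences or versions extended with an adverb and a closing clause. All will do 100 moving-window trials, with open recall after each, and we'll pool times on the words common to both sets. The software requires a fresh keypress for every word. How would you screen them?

Holding down the space bar is the classic problem, and your software already prevents it.

The harder issue is judging people by one standard when they have been handed different amounts to do. Normal working speed can depend on the assignment, even for steps that are common to all, so a quick participant isn't necessarily a careless one.

Your extended-set readers are likely to be both faster and less accurate, which is just how inattention looks. A pooled cutoff on either measure would preferentially discard them, including people doing the task properly.

Expect the shared words to run about 25% faster in the longer sentences, although recall is harder. The size is approximate, and the idea that readers budget time from the visible mask is untested. Set speed and accuracy cutoffs separately for each length, and keep length as a variable for every word in the database.

Before treating acceleration as boredom, fit a logistic mixed model to recall across trials. Speeding up by around 15% over a session while recall improves suggests learning. Flag those who are extreme within their own length group, or whose recall declines as they get faster.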